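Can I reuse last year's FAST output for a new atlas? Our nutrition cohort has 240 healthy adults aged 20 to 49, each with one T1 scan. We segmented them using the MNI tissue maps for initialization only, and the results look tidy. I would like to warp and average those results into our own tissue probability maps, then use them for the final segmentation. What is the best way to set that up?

Segmentations like yours arise from an iterative fit: FAST starts with estimates of each tissue's intensity and refines them. Where it starts affects where it finishes, so MNI initialization alone can leave everyone with excess white matter and too little gray. Your average would retain some of that bias, however tidy it looked. Go back to the scans.

1. Segment the bias-corrected, extracted brains in native space **without priors**, and check the partial volume maps for common errors.
2. Split the cohort by decade. Within each group, equalize gray matter intensity, align rigidly to MNI, and average.
3. Refine each average through increasingly fine nonlinear registration until the root mean square difference between rounds stops falling.
4. Send the partial volume maps through the final transforms and average each tissue.
5. Register the age-matched maps to each participant and resegment, supplying them with `-A` and the transform with `-a`. **Include `-P`**, so they also inform the final labels.

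Expect better gray matter labels than the prior-free pass gave, though white matter may not improve. Confirming accuracy requires held-out scans with manual labels.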